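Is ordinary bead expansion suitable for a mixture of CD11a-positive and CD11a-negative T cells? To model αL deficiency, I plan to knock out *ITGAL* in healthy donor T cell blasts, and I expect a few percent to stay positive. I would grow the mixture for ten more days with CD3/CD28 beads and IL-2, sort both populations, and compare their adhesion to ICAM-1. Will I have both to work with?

Yes, you should. The time to worry about a small CD11a-positive population is when it consists of natural revertant memory T cells from a patient with inherited αL deficiency. Expanded lines from those patients have no detectable surface LFA-1, and there are anecdotal grounds for thinking that the revertants don't proliferate with CD3/CD28 or PHA. Such cells need to be sought in uncultured blood.

Your positive cells are healthy donor blasts that escape the knockout. They come from the same growing culture as the negative cells and will respond to beads as ordinary blasts do. T cells lacking αL also proliferate normally with CD3/CD28, so the stimulus suits both populations.

Allow several days after editing for existing surface protein to turn over, then stain for CD11a and use the positive fraction to work out how large a culture you need. Carry mock-edited blasts alongside as your reference for normal adhesion, since some positive cells may have one disrupted allele. Go ahead with the beads and IL-2, and sort on day ten as planned.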